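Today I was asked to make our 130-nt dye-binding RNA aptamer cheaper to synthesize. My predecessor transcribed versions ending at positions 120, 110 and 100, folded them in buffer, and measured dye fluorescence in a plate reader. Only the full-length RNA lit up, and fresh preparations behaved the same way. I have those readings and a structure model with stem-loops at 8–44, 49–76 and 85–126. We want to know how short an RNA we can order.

All three endpoints fall inside the last stem-loop. Each leaves its 5′ arm without its full partner, free to pair with the dye-binding region. Dark wells could mean that I need this stem-loop, or merely that a piece of it is harmful. Fresh preparations cannot distinguish these, since they contain the same piece.

I'll transcribe RNAs ending at 84 and 79, which lack the structure altogether, and others ending at 72 and 48 to test the next domain. At equal RNA concentrations, I'll calculate (variant − control)/(full length − control), using a nonbinding RNA as the control and setting the cutoff from control scatter.

The shortest RNA that reproducibly lights up gives my provisional end, however many longer ones are dark. I can stop once deeper cuts, including loss of the next whole domain, stay dark. Any 5′ trim must then be tested together with this one before we order.

Evidence for such recovery is thin, and misfolding is only my hypothesis, but four transcriptions will show whether signal returns. If it doesn't, the 3′ end stays.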